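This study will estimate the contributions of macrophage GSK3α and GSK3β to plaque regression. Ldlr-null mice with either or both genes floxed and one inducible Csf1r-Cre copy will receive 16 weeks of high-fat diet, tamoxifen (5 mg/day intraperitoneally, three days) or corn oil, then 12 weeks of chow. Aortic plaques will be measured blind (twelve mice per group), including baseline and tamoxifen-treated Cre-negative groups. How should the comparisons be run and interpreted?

Let's draw what each group gives us. Baseline mice show plaque size before the diet switch, oil-treated mice show what chow does, and tamoxifen-treated Cre-negative mice show chow plus the drug. That last group matters because tamoxifen can affect lipids and plaques itself, and having it lets us separate the drug from the deletion.

Could Cre remove the kinases from liver or muscle and mislead us? It would need to recombine in enough hepatocytes or muscle fibres to shift systemic metabolism. Csf1r drives expression mainly in myeloid cells, so that is unlikely. Some deletion in whole liver would be expected from Kupffer cells and would not show hepatocyte leakage. Monocytes and some other myeloid cells may also recombine, which slightly broadens our attribution without undermining the comparison.

We should also ask whether deletion lasts, since unrecombined monocytes can enter plaques after the pulse. Lipid lowering tends to reduce recruitment, and the targeted cells are present as remodelling begins, so dilution is more likely to shrink an effect than create one. Checking plaque macrophages at the endpoint would mainly help us interpret a null result.

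The design therefore supports the intended analysis. Within each floxed line, we compare tamoxifen-treated Cre-positive mice with tamoxifen-treated Cre-negative littermates, using oil groups as supporting comparisons. We then fit those contrasts together to estimate the α effect, the β effect and their interaction, which tells us whether double deletion departs from additivity. Finally, we compare each endpoint with its matched baseline. Plaques below both baseline and controls indicate enhanced regression, whereas plaques below controls but at or above baseline indicate slowed progression. Larger plaques after deletion suggest that the kinase favours regression or restrains growth. We can attribute these effects to Csf1r-expressing cells, principally macrophages, with plasma lipids helping to distinguish local from systemic action.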